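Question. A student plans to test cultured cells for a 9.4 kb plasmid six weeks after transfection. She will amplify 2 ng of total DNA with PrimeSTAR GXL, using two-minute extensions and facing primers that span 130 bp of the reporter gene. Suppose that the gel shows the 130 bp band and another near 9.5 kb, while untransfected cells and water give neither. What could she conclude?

Model answer. Mispriming on the host genome is the obvious concern, but that should also produce a band from untransfected cells.

The important feature is that the template may return to its own starting sequence. On any such template, two facing primers define more than one product, since a strand can pass the opposite site and meet it again a full unit later. Short products usually have the advantage in PCR, so it is tempting to assume that the longer one never appears.

Here the longer route measures 9.4 kb plus 130 bp, which fits the upper band. Dismissing it as an artefact would discard a copy of the entire plasmid. Calling it proof of free plasmid would go too far, because integrated tandem repeats offer the same route. A single integrated copy does not.

Geometry cannot say whether the long product will survive competition, but with GXL on circles of 8-11 kb it does, for unknown reasons. It forms only slightly less efficiently than with outward-facing primers, and carries an internal copy of each primer site. She should purify it from a 0.7% gel, sequence it, assemble de novo and merge the duplicated ends, calling each primer site from reads that extend beyond that primer's 5′ end. If the assembly matches, she can conclude that the whole plasmid sequence persists, as either circles or tandem repeats.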